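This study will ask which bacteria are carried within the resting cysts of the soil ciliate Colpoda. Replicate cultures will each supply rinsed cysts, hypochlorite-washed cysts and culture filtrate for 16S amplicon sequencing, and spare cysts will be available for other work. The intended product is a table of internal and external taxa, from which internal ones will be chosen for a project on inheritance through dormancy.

The hypochlorite wash is the only part of this design that separates inside from outside, and loss during that wash does not establish a purely external location. In the alga Cladocopium, a chlamydial symbiont present in the cells and on their walls is abundant in rinsed samples but contributes no more than a few percent of reads after bleaching. Most of that population may lie outside the host, or bleach may reach internal DNA and harm the symbiont's disproportionately. Since ciliate cysts could pose the same difficulty, locations will be assigned by microscopy.

1. Before any bleaching, we will fix a portion of the rinsed cysts from each culture.

2. We will report every taxon's read share in rinsed and bleached cysts side by side. Their ratio will not serve as an estimate of the internal proportion, because the totals differ.

3. We will compare rinsed cysts with filtrate for evidence of association.

4. Taxa common in rinsed cysts will remain candidates however far they fall. A fall will not count in favor of internal residence either, since bleach also depletes surface bacteria.

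5. We will probe the fixed, unbleached cysts for each candidate by taxon-specific fluorescence in situ hybridization, checking that probes can cross the cyst wall and running an antisense control under identical settings.

6. We will acquire confocal stacks of a few dozen positive cysts per taxon and count internal and wall-bound signals in orthogonal views.

7. Clear internal signal will classify a taxon as at least partly intracellular, with confirmation by transmission electron microscopy where feasible. Signal limited to the wall will classify it as surface-attached in the cysts examined.

Candidates awaiting imaging will enter the table as closely associated, location unresolved. Every taxon seen inside will go forward to the inheritance project, regardless of its share after hypochlorite.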